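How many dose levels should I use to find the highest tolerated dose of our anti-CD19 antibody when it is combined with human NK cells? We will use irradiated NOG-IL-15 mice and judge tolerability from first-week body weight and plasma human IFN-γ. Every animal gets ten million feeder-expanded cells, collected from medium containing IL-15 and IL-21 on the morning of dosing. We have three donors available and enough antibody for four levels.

Your cells stay in IL-15 and IL-21 until the morning of dosing. Cells that activated can cause donor-dependent weight loss and IFN-γ release by themselves within two days, which you could mistake for antibody toxicity at any dose. First wash them and culture them for two to four days in serum-supplemented RPMI without cytokines. Engraftment and antibody-dependent activity seem to survive this pause, although experience is limited. Confirm that each donor's cells alone leave irradiated mice at steady weight with negligible IFN-γ. Then run your four levels alongside a cells-only control.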